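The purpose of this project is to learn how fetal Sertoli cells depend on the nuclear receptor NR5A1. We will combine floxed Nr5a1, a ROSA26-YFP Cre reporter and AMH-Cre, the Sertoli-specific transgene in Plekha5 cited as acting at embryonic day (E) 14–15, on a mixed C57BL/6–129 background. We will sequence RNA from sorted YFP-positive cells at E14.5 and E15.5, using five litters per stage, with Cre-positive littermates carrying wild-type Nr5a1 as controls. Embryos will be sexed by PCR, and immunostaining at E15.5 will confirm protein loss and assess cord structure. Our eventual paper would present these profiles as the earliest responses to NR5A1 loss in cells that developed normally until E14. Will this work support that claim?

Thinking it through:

The claim depends on when NR5A1 actually disappears. Endogenous Amh switches on in Sertoli cells by about E12.5, and a transgene driven by an AMH promoter could respond to the same factors at about the same time. The cited E14–15 shows that Cre is active by then, but does not exclude earlier activity. Excision is irreversible, so even weak expression accumulates recombined cells. If excision begins near E12.5 and the protein decays within a day, the E14.5 sample would contain cells that have lacked NR5A1 for a day or more. Staining at E15.5 would look the same with either early or late onset.

That interval matters because transcription responds within hours. NR5A1 supports Sox9, Amh and the wider Sertoli program, so a day allows secondary changes in identity, adhesion and survival. The most dependent cells could even die before sorting, leaving a profile of survivors.

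NR5A1 also activates the AMH promoter, so deletion may shut down Cre itself. This is harmless for sorting, because YFP stays on from ROSA26 once its stop cassette is removed. Cre toxicity and disruption of Plekha5 are shared with the Cre-positive controls, while littermate comparisons across five litters should absorb most background variation. None of these threatens the claim.

As planned, the work would describe NR5A1-deficient Sertoli cells, but would not establish earliest responses or normal development until E14. Earlier deletion seems more likely than not, although labs' results on this line's onset are mixed and its timing in this cross needs measuring. Before sequencing, stain mutant and control testes at E12.5, E13.5 and E14.5 for YFP, NR5A1 and a Sertoli marker such as SOX9, noting cord structure, and go earlier if protein is already missing. Then place the first RNA collection at the stage when protein loss begins. The phrase “developed normally until E14” should stay only if NR5A1 and the cords prove intact up to that point.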